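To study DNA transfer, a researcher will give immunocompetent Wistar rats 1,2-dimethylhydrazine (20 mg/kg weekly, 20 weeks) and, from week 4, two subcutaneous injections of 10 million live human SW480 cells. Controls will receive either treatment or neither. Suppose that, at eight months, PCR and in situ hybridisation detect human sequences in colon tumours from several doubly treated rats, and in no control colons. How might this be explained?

PCR and hybridisation respond to human sequence, whichever cell contains it, so surviving SW480 cells in the colon could mimic transfer. That would require a xenograft to escape rejection, travel from beneath the skin to the colon and persist for months in several animals. Immunocompetent rats normally destroy human cells within a few weeks, and dimethylhydrazine at this dose is unlikely to suppress immunity enough to prevent that. The carcinogen itself readily accounts for the tumours.

Contamination or cross-reaction with rat DNA could also give a signal without transfer. Either should, however, also affect carcinogen-only tumours processed alongside, and stray PCR template would not produce a localised tissue signal. Free DNA or engulfed debris is unlikely to remain detectable for so many months without being replicated.

The likeliest explanation is therefore horizontal transfer. DNA released from the dying human cells, perhaps in apoptotic bodies or vesicles, was taken up by carcinogen-damaged rat colon cells and retained as they expanded into tumours. Finding human signal within nuclei that also carry rat-specific markers would confirm the recipient cells' identity. Detection alone would not establish chromosomal integration or show that the DNA promoted tumour growth.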